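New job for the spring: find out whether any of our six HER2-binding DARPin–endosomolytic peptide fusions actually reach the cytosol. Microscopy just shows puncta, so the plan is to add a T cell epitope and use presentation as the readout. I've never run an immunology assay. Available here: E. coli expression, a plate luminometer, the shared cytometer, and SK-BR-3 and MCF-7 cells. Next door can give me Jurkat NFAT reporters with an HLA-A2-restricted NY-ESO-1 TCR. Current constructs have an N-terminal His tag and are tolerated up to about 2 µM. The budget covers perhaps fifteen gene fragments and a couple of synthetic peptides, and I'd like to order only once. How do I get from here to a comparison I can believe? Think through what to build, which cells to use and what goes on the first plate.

Sort out the cells first: SK-BR-3 is HER2-high but HLA-A2-negative, whereas MCF-7 is A2-positive but HER2-low. I'd transfect SK-BR-3 with HLA-A*02:01, confirm by flow, and keep parental cells as the negative control. MCF-7 is your fallback.

Order fifteen fragments: six epitope-tagged fusions, six matching nonbinding versions, a tagged DARPin without endosomolytic peptide, HLA-A2, and a tagged DARPin for mammalian cytosolic expression to prove processing works. Use NY-ESO-1 157–165 with about 15 native flanking residues each side (142–180), positioned identically and leaving any essential peptide terminus free. A fusion ending at the epitope can load surface HLA without entering the cell, while tails under about seven residues may be processed poorly. These lengths are only starting points for NY-ESO-1, so test the cytosolic construct early. Buy the minimal epitope and an irrelevant A2 binder. Follow nickel purification with SEC and endotoxin removal, watching for aggregates and dimers through the tag's cysteines.

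Use the first plate to validate the assay. Seed 20,000 targets per well and run triplicates of peptide from 10 pM to 10 µM, irrelevant peptide, untreated targets, reporters alone and the cytosolic construct. Wash, add 50,000 Jurkats, and read at six hours, assuming a luciferase reporter.

Once the cytosolic control works, test the fusions overnight from 2 µM in threefold steps, with parallel viability wells, on three separate days. Check surface loading by treating targets for three hours at 4 °C, then washing, lightly fixing and quenching before adding Jurkats. Only the minimal peptide should signal there. Believe hits that beat the DARPin lacking endosomolytic peptide and lose signal with proteasome inhibition, washed out before adding Jurkats. The nonbinders show HER2 dependence. If only synthetic peptide works, switch to split luciferase.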